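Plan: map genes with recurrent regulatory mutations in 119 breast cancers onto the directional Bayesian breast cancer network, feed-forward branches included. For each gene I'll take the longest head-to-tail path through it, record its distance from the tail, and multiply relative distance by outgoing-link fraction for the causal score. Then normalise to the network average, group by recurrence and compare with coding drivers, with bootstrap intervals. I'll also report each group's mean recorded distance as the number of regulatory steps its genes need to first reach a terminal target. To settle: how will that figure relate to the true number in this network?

The figure will overestimate the number of steps needed to first reach a terminal target. It is an upper bound, exact only for genes whose downstream routes all have the same length.

A Bayesian network is acyclic, so the longest path through a gene joins its longest upstream route to its longest downstream route. The recorded distance is therefore the most steps the gene can take to reach a terminal, whereas first arrival depends on the fewest.

Could the two be close enough to ignore? That would require few shortcuts and terminals at similar depths, but this network explicitly includes feed-forward branches. If A regulates B, B regulates C, and both A and C regulate terminal T, I would record three steps for A when it needs one. Branches ending at nearer terminals do the same thing. These errors all point upwards, so averaging will not cancel them, and bootstrap intervals will simply surround the inflated mean. The size of the gap depends on the wiring and may differ between groups, since highly connected upstream genes have more opportunities for shortcuts.

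The causal score can keep the longest path as a consistently applied definition of position in the hierarchy, provided I describe it that way. For the step count, I'll run a breadth-first search backwards from all terminal nodes, record each gene's distance to its nearest terminal, and report those group means with their own bootstrap intervals.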